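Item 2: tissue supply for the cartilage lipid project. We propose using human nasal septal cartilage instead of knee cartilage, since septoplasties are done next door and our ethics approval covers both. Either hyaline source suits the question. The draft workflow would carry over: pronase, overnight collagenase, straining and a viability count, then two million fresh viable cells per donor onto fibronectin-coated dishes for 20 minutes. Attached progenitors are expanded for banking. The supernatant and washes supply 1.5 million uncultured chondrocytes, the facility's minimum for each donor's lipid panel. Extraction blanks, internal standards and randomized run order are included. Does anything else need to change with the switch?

Recovering 1.5 million chondrocytes from two million plated cells allows at most 25 percent to be lost to attachment and handling combined. The lipid panel therefore depends on the fibronectin step capturing only a small minority.

The 20-minute adhesion method was established for cartilage using articular tissue, where a small progenitor population attaches quickly and most chondrocytes remain suspended. That is why the supernatant from a knee digest can be treated as nearly the whole sample. The dish, however, captures any cell that binds fibronectin quickly enough. Septal cartilage has a different developmental origin and mechanical history, its cells are notably proliferative and clonogenic, and any residual perichondrium contributes readily adherent cells. Being hyaline does not ensure the same small attached fraction, though results on septal cell attachment differ between labs. If, for illustration, 40 percent attached, only 1.2 million would remain before washing losses, and the sample would miss the facility's minimum. Expanding the attached cells could not repair the shortfall, because culture changes their lipids.

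Other consequences of the switch are less troubling. Ethics approval and biological suitability are settled. Pronase and collagenase act on essentially the same matrix components, and poor digestion or a small specimen would show in the viability count before cells were committed. Blanks, internal standards and randomization serve equally well for either tissue. None of these protects against a loss that occurs after counting.

The septal attachment fraction could be measured in a pilot, but it may vary among donors, and reordering the workflow removes the dependence altogether. The stated requirement is for uncultured chondrocytes, with no requirement that they be depleted of progenitors. Sampling the digest directly retains those cells in the lipid profile and avoids removing a different share from each donor. The cost is a smaller starting population for the bank, which is the one portion that can be expanded.

Change the order of allocation: wash and reserve 1.5 million viable cells for lipids immediately after counting, then put the remaining half million, plus any surplus, onto fibronectin for banking.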